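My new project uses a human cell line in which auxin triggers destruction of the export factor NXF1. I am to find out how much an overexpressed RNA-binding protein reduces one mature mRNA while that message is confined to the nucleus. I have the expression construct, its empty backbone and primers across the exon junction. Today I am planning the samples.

What will my backbone control contain once export stops? Retained mRNA can be degraded by the nuclear exosome, and avoiding a heat shift does not remove that risk. If the control falls to the assay's floor, my protein will look inactive whatever it does.

In budding yeast, the remedy is to pair the block with loss of Rrp6, as in mex67-5 rrp6Δ. My equivalent would be depleting its human counterpart, EXOSC10, along with NXF1. That is an extrapolation, and even the yeast findings are mixed, so I need a pilot.

I will follow backbone cells over time with neither, either or both factors depleted. If NXF1 loss alone leaves plenty of target, I can skip the extra depletion. Otherwise, I need to see EXOSC10 loss restore it, with in situ hybridisation confirming that it stays nuclear. Failure could mean that another nuclease dominates.

I will harvest as soon as old cytoplasmic message has largely decayed, provided the control remains abundant. Repression is then 1 − S(construct)/S(backbone), using spliced RNA normalised to a stable reference, and I will compare it with repression before auxin.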